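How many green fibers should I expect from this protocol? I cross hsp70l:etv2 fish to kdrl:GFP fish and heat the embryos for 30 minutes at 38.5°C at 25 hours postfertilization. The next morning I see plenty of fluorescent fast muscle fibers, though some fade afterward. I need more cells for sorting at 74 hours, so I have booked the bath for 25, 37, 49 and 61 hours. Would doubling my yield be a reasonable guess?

Expect essentially no ectopic green cells from that schedule. Keep your single shock and collect more embryos.

Etv2 normally acts briefly, and repeated induction can eliminate the response even though kdrl is a direct target. The protein fades by about eight hours, but the transcript outlasts your 12-hour gap, so you would be approximating sustained exposure. Your added shocks also miss the competence window of roughly 22 to 30 hours. They will recruit no new fibers, and you will probably get dim intersomitic vessels and cardiac edema. The fibers that fade may be reverting or dying, so don't assume they need a top-up.

The evidence is qualitative and the mechanism is unsettled. To check, split a clutch among one, two and four shocks, all starting at 25 hours and imaged at 74. Heat siblings lacking hsp70l:etv2 alongside them, and score ectopic cells, native vessels and health.

If you move to cultured human cells, also try several days of continuous ETV2, with and without withdrawal, because they can convert while it stays on.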